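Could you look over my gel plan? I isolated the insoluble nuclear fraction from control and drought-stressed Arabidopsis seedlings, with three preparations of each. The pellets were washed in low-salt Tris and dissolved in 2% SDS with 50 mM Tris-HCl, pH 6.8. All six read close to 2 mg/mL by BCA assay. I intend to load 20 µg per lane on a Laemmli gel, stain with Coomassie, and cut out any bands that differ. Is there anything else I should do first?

A hasty answer would treat these as troublesome extracts just because they came from insoluble nuclear pellets, and would prescribe extra handling that gains you nothing. The familiar trouble arises when such pellets are dissolved in guanidinium chloride, which precipitates dodecyl sulfate and impairs stacking. In that case, you would match the samples at about 3 M, run at 80 V until precipitate formed and the dye entered the stacking gel, then switch off, flush the wells, and replace the running buffer.

Your pellets went into SDS and dilute Tris. There is no guanidinium present, so your ordinary plan is right.

Use each BCA value to measure out 20 µg, which will be about 10 µL, and bring it to 16 µL with your extraction buffer. Add 4 µL of 5× reducing Laemmli buffer, heat at 95 °C for five minutes, spin briefly, and load beside a ladder. Run straight through at your usual settings and stain. Choose bands that differ consistently across the preparations, and excise the matching positions from both groups with a clean blade.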